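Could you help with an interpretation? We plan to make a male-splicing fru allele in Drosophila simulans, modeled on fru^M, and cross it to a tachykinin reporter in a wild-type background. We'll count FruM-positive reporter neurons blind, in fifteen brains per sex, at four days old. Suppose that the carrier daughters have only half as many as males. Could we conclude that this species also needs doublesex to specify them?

That inference goes from a partial effect of one gene to a requirement for another, having tested just one allele pairing. Whenever an engineered allele is studied opposite a normal copy, an incomplete phenotype may belong to that pairing, and say little about the limits of the gene.

Your daughters would correspond to melanogaster fru^M/+ females, which have too few male-type Tk-GAL4 neurons. Yet melanogaster females with fru^M over the fru^4-40 deficiency have the whole complement. Each has a single FruM-producing copy, and the reason they differ is unknown. Whether simulans behaves this way is only a suspicion, but you would risk announcing a species difference that comes from your cross.

You therefore couldn't invoke doublesex until you had varied the second fru allele. Obtain or make a simulans deficiency comparable to fru^4-40, introduce it into the reporter line, and count females carrying your allele over it alongside those carrying it over wild type. Include wild-type males and males with the deficiency opposite each allele, and keep labeling insertions outside fru. Recovery to male numbers would point to the allele combination. A shortfall that persists over the deficiency would make doublesex worth testing directly.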